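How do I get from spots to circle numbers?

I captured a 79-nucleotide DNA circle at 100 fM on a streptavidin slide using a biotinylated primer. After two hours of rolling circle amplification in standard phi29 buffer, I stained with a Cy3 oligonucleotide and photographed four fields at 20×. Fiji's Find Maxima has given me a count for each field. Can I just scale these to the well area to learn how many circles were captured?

Each circle grows one long strand, and in standard buffer that strand spreads across streptavidin glass into a faint, irregular object with several maxima. Fiji misses the dimmest objects and scores others repeatedly, so scaling those counts would mislead you.

Repeat the experiment with 15% PEG 4000 present during amplification (15 µl of 50% stock in a 50 µl reaction). You should then get close to one bright, round spot per captured circle, and can scale by area. Don't substitute compaction oligonucleotides, as they are much less effective here.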